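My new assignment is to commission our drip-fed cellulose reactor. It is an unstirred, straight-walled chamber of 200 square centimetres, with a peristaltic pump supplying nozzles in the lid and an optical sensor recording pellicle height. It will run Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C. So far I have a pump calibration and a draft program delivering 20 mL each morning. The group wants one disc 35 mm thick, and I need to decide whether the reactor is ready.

The dose is sensible, since 0.1 × 200 gives 20 mL for a 1 mm layer. But the pump still delivers it onto something floating. As the pellicle gets heavier, that dose can sink it and start a separate sheet. My sensor could report a rising height while I grow a loose pile.

The reactor therefore needs an anchor. I will mount woven stainless mesh, rigid and level, and fill with inoculated medium exactly to it. I want holes around 1 mm so that cellulose grows in yet peels off. Holes around 0.2 mm would not hold it, and 2 mm would keep more of my product.

I will start the pump only after the first pellicle forms, leave the mesh fixed, and allow clearance for roughly six weeks of growth. Alongside daily height readings, I will look for liquid gaps, checking attachment before trimming the dose for persistent pooling. These settings are provisional for our reactor, so I will peel, wash and bisect the first disc to see whether its layers hold together.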